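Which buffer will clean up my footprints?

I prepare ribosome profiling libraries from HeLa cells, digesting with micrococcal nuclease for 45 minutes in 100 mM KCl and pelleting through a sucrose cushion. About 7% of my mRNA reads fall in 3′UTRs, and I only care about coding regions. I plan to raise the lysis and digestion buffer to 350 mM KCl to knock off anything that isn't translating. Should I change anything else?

Best answer: Stay at 100 mM and digest harder. Those 3′UTR fragments tolerate salt but succumb to nuclease sooner than coding footprints, so 350 mM will probably increase their share. Salt is part of your digestion conditions, possibly because it slows the enzyme.

Evidence is limited and labs disagree, so check on split lysate. Run a nuclease series at both salt concentrations, and divide 3′UTR reads by all mRNA reads for each tube. Choose the condition with the lowest share that still gives intact monosomes on a gradient.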